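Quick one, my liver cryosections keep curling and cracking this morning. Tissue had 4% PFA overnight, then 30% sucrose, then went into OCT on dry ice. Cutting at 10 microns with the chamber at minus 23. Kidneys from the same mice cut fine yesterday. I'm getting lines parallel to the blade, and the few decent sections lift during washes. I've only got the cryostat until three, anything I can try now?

Your block is most likely too cold. Liver turns brittle at temperatures kidney tolerates, and lines parallel to the blade are typical chatter. Set the chamber, and the specimen head if it's separate, to about minus 16 and give the block 15 to 20 minutes. For a quick test, hold a gloved thumb on the face for a few seconds, then cut. If the next couple of sections improve, it's temperature. Go a degree or two colder if they start to bunch up.

While you wait, fit a fresh blade, tighten the blade holder and chuck, and check that the block is firmly attached, since anything loose also causes chatter. Clean and realign the anti-roll plate, then cut slowly and evenly. If it still cracks, try 12 to 14 microns, guiding the edge with a cold brush.

For the lifting, collect onto room-temperature charged slides and dry them for an hour at room temperature or 30 minutes at 37°C. Wash gently, without pipetting onto the tissue. Flatter sections will also stick better.

If nothing works by two, cut 30 to 40 micron sections into PBS and stain them free-floating, which fixed liver tolerates well. Persistent crumbling or holes would suggest incomplete cryoprotection, so next time use smaller pieces and leave them in sucrose until they sink.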